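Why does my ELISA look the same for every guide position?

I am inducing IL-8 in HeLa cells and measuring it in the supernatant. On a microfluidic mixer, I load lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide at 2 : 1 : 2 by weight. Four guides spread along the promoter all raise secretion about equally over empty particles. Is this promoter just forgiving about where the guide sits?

You cannot tell yet, because you might get the same secretion with a guide that targets nothing. An oversupply of MPH can activate promoters independently of targeting. IL-8 is a plausible candidate, since it responds to NF-κB and p65 is an NF-κB subunit. Empty particles will never show this.

Try about 0.8 : 0.00625 : 1, in the order you listed. You currently use 80 times that much MPH per unit of guide, so halving it would leave a big surplus. The figure is only a lightly tested starting point, so find your own optimum.

Run each RNA through the mixer separately. Keep 80 ng of dCas9-VP64 and 100 ng of guide per 100,000 cells, and step MPH down from 100 ng to 0.1 ng, then none. Put a scrambled MS2-loop control beside every condition and subtract its IL-8 concentration from the targeting value. Use as little MPH as gives nearly the widest gap, provided scrambled supernatants read about the same as untreated ones.

Then return to combined particles, titrate their dose with the scrambled control included, and compare your four positions again.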